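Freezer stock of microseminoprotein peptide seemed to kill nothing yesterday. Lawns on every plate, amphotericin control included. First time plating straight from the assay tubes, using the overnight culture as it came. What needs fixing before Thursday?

Most likely you used far too many cells. An overnight yeast culture can reach around 10^8 cells/mL, so even 99% killing leaves a lawn. With amphotericin failing too, this run says nothing about your peptide.

For Thursday, I'd make these changes:

- Wash the cells twice in assay buffer, since salts and spent medium can block peptide activity. Use low-salt buffer at pH 4.
- Count with a haemocytometer and dilute to about 10^5 cells/mL in the assay. An OD600 of 1 is roughly 1 to 3 × 10^7 cells/mL.
- After incubation, typically four hours at 37°C, plate 100 µL each of neat, 1:10 and 1:100 samples. The untreated 1:100 plate should give about 100 colonies.
- Plate untreated cells at the start and end, plus buffer alone to check for contamination.

Start a fresh overnight on Wednesday and dry the plates beforehand. If you have time, plate a dilution series now to check your OD conversion.

If counts are readable but amphotericin still fails, make it fresh and check the dose and exposure time. If only the peptide fails, check buffer pH and salt, then try another aliquot with and without equimolar EDTA, alongside an EDTA-only control. Microseminoprotein peptides can lose activity in the freezer, probably by binding trace calcium, and EDTA can restore it.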